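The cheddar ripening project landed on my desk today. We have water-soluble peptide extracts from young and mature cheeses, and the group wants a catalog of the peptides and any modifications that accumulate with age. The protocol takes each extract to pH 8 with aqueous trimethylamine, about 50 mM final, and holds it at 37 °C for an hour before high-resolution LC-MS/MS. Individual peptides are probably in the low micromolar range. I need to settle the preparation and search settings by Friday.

Before I credit any modification to ripening, I have to account for the base. Trimethylamine looks inert because it is tertiary, but it can bring formaldehyde with it. That condenses with peptide N-termini, losing water and leaving one extra carbon, +12.000 Da. Ordering a new bottle or distilling would not reliably help, and pH 8 is no protection.

First I'll estimate exposure as amine concentration times aldehyde fraction. I have no figure for our stock. Borrowing the rough, indirect value for tripropylamine, 0.05–0.07%, gives 25–35 µM. That is enough to take seriously beside my peptides, although it says nothing about yield.

The change that matters most is pretreatment. For every 10 mmol of trimethylamine, I'll mix in 0.8 mmol of n-propylamine, within the 7–9 mol% range, and wait 20 minutes at room temperature before adding extract. The primary amine takes up the aldehyde first. If we later use amine-reactive tags, I'll look for a different base, since n-propylamine would consume them.

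In the search, I'll allow +12.000 as a variable N-terminal modification so that both forms can be found. The spacing will be 6.000 in m/z at charge two and 4.000 at charge three. Each hit needs the right accurate mass, shifted b ions and unshifted y ions. Lysine could react too, so I'll check the site.

I'll also split a pooled extract four ways: no trimethylamine, untreated reagent, pretreated reagent, and added formaldehyde as a positive control. Among the first three, a reagent adduct should show only in the untreated portion. Anything also present without trimethylamine needs another explanation, possibly the cheese itself. If the bottle needs testing, I'll request headspace GC-MS, since proton NMR can miss traces and Schiff's color test is pH-sensitive and only qualitative.

The controlled evidence covers just a few peptides in molar amine. At 50 mM, and with some reversal during workup, I may see very little. My split sample will tell me.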